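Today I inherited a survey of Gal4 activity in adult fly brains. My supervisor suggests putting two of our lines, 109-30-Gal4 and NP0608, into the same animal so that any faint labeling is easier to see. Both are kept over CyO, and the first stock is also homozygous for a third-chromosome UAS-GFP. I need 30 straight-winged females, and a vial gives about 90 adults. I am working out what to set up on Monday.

My first estimate was two vials, assuming that a third of adults lack CyO. But each Gal4 line is an insertion somewhere, and I need to know where. NP0608 is a lethal allele of *sickie*. Although 109-30-Gal4 is known as a follicle stem cell driver, it is inserted in *sickie* too, and the two fail to complement. I should expect virtually every adult to be curly. Studying brains doesn't change that, because the animal has to survive first.

I'll use this checklist for the whole survey.

First, I'll find each line's host gene. Unmapped lines get splinkerette PCR, which means a BstYI digest of genomic DNA, adaptor ligation, two nested amplifications and sequencing of the flanking DNA.

Second, I'll check each new assignment by crossing to a lethal allele and comparing the pattern with another Gal4 insertion in that gene. Many drivers leave their host functional, so position alone won't settle viability.

Third, I'll try untested pairs on a small scale. A fully viable class would be absent from n adults with probability (2/3)^n. Finding none in 150 would put its approximate 95% upper limit at 3/150, or 2%. I could check this pair that way too, since its lethality was described without counts or a stage of death.

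Fourth, I'll scale up only surviving combinations. Relative viability v gives an adult fraction f = v/(2 + v), so my 30 females require 60/(90f) vials on average. With f near zero, no practical number will do.

Fifth, I'll replace lethal combinations, which decides Monday's work. Each line goes separately to UAS-GFP, and I'll image the two sets with identical settings. If we later ask what *sickie* does in labeled cells, I'll use RNAi limited by temperature-sensitive Gal80 or marked clones. Those controls must carry the same driver, since it already impairs one copy.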